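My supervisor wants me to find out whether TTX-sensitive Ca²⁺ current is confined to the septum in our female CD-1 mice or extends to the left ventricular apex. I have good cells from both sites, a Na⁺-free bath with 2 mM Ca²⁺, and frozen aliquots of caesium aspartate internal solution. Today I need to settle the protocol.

Ordinarily I would thaw those aliquots and trust TTX subtraction, but Cs⁺ flows out through the very channels TTX blocks. My difference trace would be Ca²⁺ influx plus Cs⁺ efflux, and a real apical current could disappear completely.

I need an internal cation that cannot permeate, which also rules out K⁺. I will make 150 mM N-methyl-D-glucamine with 4 mM Mg-ATP and 5 mM EGTA, taken to pH 7.3 with HCl. Only after dialysing cells from both sites with that will I subtract and compare their current densities.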